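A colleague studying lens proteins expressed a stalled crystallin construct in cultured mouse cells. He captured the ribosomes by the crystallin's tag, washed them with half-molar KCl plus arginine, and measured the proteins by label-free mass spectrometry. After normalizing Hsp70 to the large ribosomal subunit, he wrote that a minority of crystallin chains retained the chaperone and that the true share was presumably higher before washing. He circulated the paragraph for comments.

The paragraph assumes that the retained Hsp70 is on crystallin, and nothing measured so far shows that. On human ribosomes, such a wash can detach most 40S subunits without releasing the chain. Segments that formerly touched the 40S may then loosen and resemble chaperone substrates. If that happened here, his supposed minimum could exceed the binding to crystallin in the tube, which might be zero.

He should begin with his existing table, expressing every iBAQ abundance relative to the large-subunit mean. Crystallin should come out close to one. He should then read the small-subunit proteins as a separate group. If they are depleted and the free-60S binder eIF6 has appeared, the subunit interface is exposed.

He also needs more than one construct. A series running from unfolded to folded lengths, all handled alike, should generally show chain binding changing as sites emerge and fold away. Hsp70 that holds constant alongside eIF6 suggests a common feature, such as the ribosome or tag.

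My main request is a contact map. Suitable conditions are one hour with 1 mM DSBU at 25 °C, following exchange into arginine-free HEPES with magnesium and 100 mM KCl. The search must cover crystallin, every ribosomal protein and the accompanying factors. For each link, he should ask whether the partner lies at the tunnel exit or at the interface, as eL24 does. He should also ask whether the Hsp70 end lies in the substrate-binding domain or lid, which would suggest a substrate interaction. Crystallin links to a neighbor such as uL29 are needed to show that chain contacts were detectable.

Direct crystallin links and length dependence would support engagement. Unchanging occupancy and ribosomal links alone would warrant only "probable ribosome-associated background."

My concern rests on limited evidence and an inferred mechanism, and crosslinking can miss real partners. Whether Hsp70 assists crystallin in living mouse cells requires gentler isolation or an in-cell measurement.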